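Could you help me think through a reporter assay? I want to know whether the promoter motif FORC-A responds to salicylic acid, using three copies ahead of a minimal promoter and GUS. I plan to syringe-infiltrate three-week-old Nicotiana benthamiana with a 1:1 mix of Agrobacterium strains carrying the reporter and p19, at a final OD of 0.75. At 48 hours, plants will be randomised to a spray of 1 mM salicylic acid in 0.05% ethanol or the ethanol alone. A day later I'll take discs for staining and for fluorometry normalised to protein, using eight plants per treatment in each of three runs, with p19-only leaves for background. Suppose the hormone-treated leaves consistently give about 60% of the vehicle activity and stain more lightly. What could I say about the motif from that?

Consider what a leaf cell has experienced by the time it is sprayed. Agrobacterium attaches within hours of infiltration, and T-DNA arrives mainly over the first day or two. By 48 hours, the cell holds reporter templates, is making p19 and is accumulating GUS. Both groups share this entire history.

Salicylic acid can inhibit Agrobacterium growth and virulence gene induction, so treatment before or during infiltration would be a real problem. Here it arrives after most delivery, and harming the bacteria cannot withdraw T-DNA from the nucleus. To explain the result, transfers after the spray would have to supply at least 40% of the final enzyme within a day, including the lag before expression, and be blocked completely. A small contribution is possible, but one that large is unlikely.

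Over the following hours, the cell switches on defence genes. Could it also suppress transgenes generally? A single 1 mM spray is ordinarily tolerated, p19 restrains silencing, and protein normalisation accounts for broad differences in extractable material. The ethanol is dilute and matched. General suppression is therefore a less likely explanation, although p19-only leaves cannot test it.

At harvest, the cell still contains GUS made before treatment, because the enzyme is stable. This tends to understate repression. As a rough illustration, if a third of the final vehicle signal was already present at spraying, a 60% endpoint would mean that subsequent synthesis fell to about 40% of normal.

The reasonable reading is that salicylic acid reduces expression from the FORC-A trimer reporter, by about 40% in accumulated activity after 24 hours, supporting negative regulation of the motif in this transient system. A mutated trimer and a constitutive GUS construct treated in parallel would firm up sequence specificity. The result would not establish direct repressor binding or the behaviour of a single copy in its native promoter.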